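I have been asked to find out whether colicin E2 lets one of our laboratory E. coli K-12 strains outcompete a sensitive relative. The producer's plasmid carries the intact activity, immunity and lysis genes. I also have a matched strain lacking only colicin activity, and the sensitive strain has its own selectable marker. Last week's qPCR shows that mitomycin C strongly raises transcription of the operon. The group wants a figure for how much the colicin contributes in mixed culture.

The natural first move is to induce the SOS response, mix the strains and count survivors. Before committing, I should ask whether the protein can get out, since qPCR cannot tell me that.

Induction can mislead with a bacteriocin such as syringacin M, which has no known dedicated lysis gene. Its transcription rises, but the protein probably stays inside the cells. There I would grow the strains together, dry them to release it and let the survivors regrow before counting.

My producer, however, has an intact lysis gene under the same SOS control as its colicin. Induction provides both the protein and its exit, so drying would only add unrelated deaths. I will run the ordinary assay.

I will give the producer and the inactive control the same brief mitomycin C pulse, wash them and mix each 1:1 with the sensitive strain. Uninduced mixtures will run alongside. After plating replicates selectively at the start and after several hours, I will calculate log10(sensitive CFU with control / sensitive CFU with producer). A value of 1 would mean tenfold suppression.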